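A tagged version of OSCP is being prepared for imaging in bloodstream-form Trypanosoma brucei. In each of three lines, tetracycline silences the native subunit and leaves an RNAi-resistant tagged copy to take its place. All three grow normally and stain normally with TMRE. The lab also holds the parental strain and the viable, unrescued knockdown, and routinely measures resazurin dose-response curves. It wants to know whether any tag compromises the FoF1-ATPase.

Start from what sets viability. The carrier imports ATP, and the ATPase hydrolyzes it to sustain membrane potential. Cells survive while this flux exceeds a minimum. Capacity far exceeds that minimum, so a poor rescue can look normal.

An EC50 marks roughly where a drug exhausts the reserve. Oligomycin seems the natural choice, yet severe depletion may only halve its EC50. Because the two steps work in series, restricting supply should also strain cells with few complexes. That explanation is unproven, but blocking the carrier with carboxyatractyloside can give shifts of tenfold or more.

Evidence is thin, especially for tags, so pilot both drugs on parental and unrescued cells, comparing shift with scatter. Check solubility, since carboxyatractyloside may be needed at millimolar levels. Induce for about four days, then plate induced and uninduced cells together across ten threefold doses, each with drug-free controls. Calculate:

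Shift = EC50(uninduced)/EC50(induced).

A log shift beyond parental variation flags a suspect tag without quantifying the loss. Confirm with blue native and carrier immunoblots and safranin O polarization.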